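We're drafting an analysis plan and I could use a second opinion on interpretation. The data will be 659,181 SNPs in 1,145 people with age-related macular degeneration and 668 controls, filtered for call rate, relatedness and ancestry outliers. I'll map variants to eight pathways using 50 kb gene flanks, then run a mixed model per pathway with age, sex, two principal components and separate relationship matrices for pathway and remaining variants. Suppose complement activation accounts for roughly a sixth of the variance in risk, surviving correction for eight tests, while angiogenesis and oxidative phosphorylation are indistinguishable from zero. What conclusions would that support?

Fitting pathway and remaining variants together estimates each pathway's contribution beyond the genomic background. Smoking is missing from the covariates, but to create this signal it would have to track complement genotypes strongly, and there is no reason to expect that in an ancestry-controlled sample. Smoking cannot change inherited genotype, and any inherited tendency to smoke should fall mainly in the background component. Omitting it mostly adds a little residual noise, so it wouldn't alter the interpretation.

A sixth of the variance is plausible given the large known effects at CFH, C2/CFB and C3, which may supply much of it. For the other two pathways, the upper confidence limits show how large a contribution remains possible with 1,813 people.

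You could conclude that common variants in and near complement genes account for a substantial, statistically supported share of variation in risk. Angiogenesis and oxidative phosphorylation would show no detectable contribution from the variants tested, which leaves room for small genetic effects and for biological roles in the disease.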